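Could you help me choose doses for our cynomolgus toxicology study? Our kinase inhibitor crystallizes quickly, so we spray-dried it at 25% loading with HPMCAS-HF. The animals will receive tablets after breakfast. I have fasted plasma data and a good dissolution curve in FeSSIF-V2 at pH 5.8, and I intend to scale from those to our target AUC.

Curves like yours arise when the pH is just high enough to dissolve the polymer. Fed monkey intestines span roughly pH 5–6, and toward the bottom the drug can remain trapped and crystallize. Before scaling, repeat the run at 5.0, 5.5, 5.8 and 6.0 for five hours, loading at least twice crystalline solubility, and examine the leftovers microscopically. Crystals without supersaturation at 5.0–5.5 mean your doses may undershoot and peak far later. This lightly validated screen cannot supply a correction factor, so set doses from a fed/fasted pilot sampled through 48 hours.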